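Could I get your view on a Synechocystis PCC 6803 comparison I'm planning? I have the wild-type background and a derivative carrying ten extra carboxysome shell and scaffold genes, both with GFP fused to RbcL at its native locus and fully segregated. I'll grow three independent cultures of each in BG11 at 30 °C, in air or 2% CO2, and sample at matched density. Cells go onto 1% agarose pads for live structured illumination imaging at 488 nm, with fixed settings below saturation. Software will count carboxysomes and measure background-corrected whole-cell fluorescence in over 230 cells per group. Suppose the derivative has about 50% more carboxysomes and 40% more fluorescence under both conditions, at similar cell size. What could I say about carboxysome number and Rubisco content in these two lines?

With the fusion at the native locus and fully segregated, every RbcL subunit carries one GFP. Unsaturated whole-cell fluorescence at fixed settings should therefore track the amount of RbcL, while the bright puncta mark where Rubisco is packed into carboxysomes.

I do wonder whether the tag changes how much RbcL the cells make, and it might. But both lines have the same fusion under the same promoter, so a general effect on expression or turnover would apply to both and cancel in the ratio. To create a 40% difference, it would have to act quite differently in the derivative, and nothing here suggests that. Cell size is similar, density is matched, and the separate count of puncta moves in the same direction by about the same amount.

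So, provided the pattern holds across your three cultures, which are the replicates for your statistics, you can say that the derivative has about 1.5 times as many carboxysomes and about 1.4 times as much Rubisco per cell, measured as RbcL-GFP, in both air and 2% CO2. Dividing 1.4 by 1.5 gives roughly 0.93, so the amount of Rubisco relative to carboxysome number is nearly unchanged. That fits cells building additional carboxysomes with a broadly normal load. Had they just divided the same Rubisco pool among more compartments, whole-cell fluorescence would have stayed flat.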